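A slice of mouse brain can stain almost normally for a receptor's RNA while many of its neurons lack the receptor's currents. Positive cells probably obscure their neighbours, and may be enough to sustain normal behaviour too.

Campylobacter cells with partly impaired flagella can pass their customary test as well, clumping and settling normally in saline. Detergent reveals the defect, possibly by weakening adhesion. Both routine readouts remain near their maximum despite considerable damage.

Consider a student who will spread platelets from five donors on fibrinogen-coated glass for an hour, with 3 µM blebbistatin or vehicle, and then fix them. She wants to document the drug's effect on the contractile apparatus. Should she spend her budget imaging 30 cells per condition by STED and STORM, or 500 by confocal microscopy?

The larger sample would describe gross appearance, and extra observations help little if partial activity already produces the full appearance. Cell shape here resembles the stain or the sediment. It apparently demands so little myosin activity that this dose, which substantially cuts force, would seem ineffective.

She should choose the smaller sample, provided she measures packing. Mild inhibition loosens adhesions and bundles internally, while adhesion length barely changes even at super-resolution. In STED images with 20 nm pixels, she should divide background-subtracted actin intensity across each bundle by its width, and record median myosin IIA cluster intensity. Both should fall. STORM on separate coverslips should show vinculin nanoclusters of greater area and lower density. Each donor's conditions must be stained and imaged together with identical settings.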